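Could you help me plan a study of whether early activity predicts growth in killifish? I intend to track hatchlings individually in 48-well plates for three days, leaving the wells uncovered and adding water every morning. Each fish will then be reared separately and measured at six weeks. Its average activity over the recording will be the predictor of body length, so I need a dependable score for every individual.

Compare sealed and open plates before collecting your predictor. Zebrafish larvae sustain robust behavior longer under film than with daily refills, so your scores might partly reflect housing. Killifish may tolerate sealing differently, particularly in their oxygen needs. Split one hatch between refilled wells and wells under optical adhesive film without refills, recording both together for all three days. Load extras and exclude wells with bubbles. Compare survival, final-day activity and day/night contrast. If sealed hatchlings do at least as well and the exclusions are affordable, seal for the growth study. Otherwise, keep refilling.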